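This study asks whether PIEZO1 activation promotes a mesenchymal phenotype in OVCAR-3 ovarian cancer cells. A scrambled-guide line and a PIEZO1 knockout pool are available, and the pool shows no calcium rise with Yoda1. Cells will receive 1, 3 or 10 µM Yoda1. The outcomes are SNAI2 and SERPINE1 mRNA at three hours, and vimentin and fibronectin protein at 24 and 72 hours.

A calcium recording captures minutes of channel activity, whereas protein abundance reflects everything a compound has done over days. PIEZO1 loss often abolishes even four-day Yoda1 effects, but it can also weaken early transcription while only partly reversing protein changes. Because reports conflict for untested reasons, the analyst must determine dependence for each outcome.

**Design.** Both lines will be treated in parallel in four independent experiments, with vehicle wells for every harvest. Baseline expression will be compared between genotypes.

**Quality control.** The pool will be genotyped and used at low passage. Each passage must lack a Yoda1 calcium response through 10 µM. ATP and EGF will be used to check calcium signalling and marker inducibility, respectively.

**Primary estimate.** For each outcome, dose and time, we will average log(treated/vehicle) across experiments within each genotype. The retained fraction R is the knockout mean divided by the control mean, with zero denoting full dependence and one denoting none. Its confidence interval will account for pairing. Estimates with weak control responses will be flagged as unstable.

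**Testing.** Log expression will be modelled on genotype, treatment and their interaction, with experiment as a block. The interaction tests whether knockout changes the response.

**Confirmation.** Key results will be repeated with siRNA. An intracellular chelator will test the calcium requirement of the transcript responses.

**Interpretation.** Mechanistic claims will require a strong control response and low R, and will cover only the eliminated portion. Concentration dependence will not count as proof of specificity. Persistent responses will be retested in validated null clones before being described as off-target, since pools may contain functional cells. Because RNA is sampled early and protein late, differences between them will not be ascribed to duration alone. Residuals will not be extrapolated to mechanical activation.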